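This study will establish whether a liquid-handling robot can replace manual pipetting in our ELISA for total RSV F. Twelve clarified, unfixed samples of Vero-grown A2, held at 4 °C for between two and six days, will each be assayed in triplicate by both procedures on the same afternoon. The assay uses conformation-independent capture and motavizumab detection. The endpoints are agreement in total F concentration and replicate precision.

The samples will be analyzed as stored. Refrigerating unfixed A2 matters when a result depends on prefusion F, since most of that epitope disappears over about three days. Here, motavizumab detects both conformations and both endpoints concern total F. Sample age will therefore not be grounds for exclusion, and the usual handling will be retained.

Each plate will have its own four-parameter logistic standard curve. Concentrations will be interpolated from wells within the working range and multiplied by their dilution factors.

For each sample, we will subtract the mean log concentration obtained by hand from the mean log concentration obtained by the robot. The average of these twelve differences, transformed back to a ratio, will estimate bias and will be reported with its 90% confidence interval. Precision will be expressed as the pooled coefficient of variation of the triplicates for each procedure.

The robot will be adopted if the interval lies entirely between 0.80 and 1.25 and its coefficient of variation is no greater than 15%.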